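An oxygen-starved core can look oxygenated

In a dense droplet of swimming bacteria confined between glass plates, the centre runs out of oxygen, yet the signal from an oxygen-quenched dye dims there. Because dimmer means more oxygen, converting every pixel puts oxygen where there is none and inflates the total. This happens with E. coli and the dye Ru(dpp) imaged from below. Whenever you map oxygen by intensity in a crowded suspension, watch for a dense patch of motionless cells, or for oxygen that seems to rise again away from its source.

The core forms because respiration consumes oxygen before it reaches the centre. Cells there stop swimming and become concentrated, while those in the surrounding shell stay motile. The likely explanation for the dimming is light scattering by cells settled on the bottom glass, although simply having more cells in the light path could also account for it.

Expect a core when the droplet radius exceeds the oxygen penetration length, L = √(D·c_sat/(k·n)). Here D is oxygen diffusivity, c_sat its saturation concentration in molecules/mL, n the density in cells/mL and k the uptake rate, about 4×10⁴ molecules per cell per second in buffer or 3×10⁵ in rich medium for this species. The shell starts out about L wide, roughly 300 µm at 8×10¹⁰ cells/mL in buffer. Small, dilute droplets form no core.

Record bright-field images alongside the dye and outline the core in every frame, because some cores persist while others shrink and vanish. Mask the core and report it as inferred anoxic. Convert intensity and total up oxygen only in the motile shell, where the profile should fall to about zero at the core's edge. This approach is workable whatever causes the dimming, though it is not known to be better than correcting for cell density.

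Before trusting any reading from the core, image a sealed, fully deoxygenated sample of dye and settled cells at core-like density beside a cell-free anoxic sample in your own chamber. Your conversion, including any correction from well-mixed standards or transmitted light, should return zero oxygen for both.

Cores form in buffer and rich medium. They also form in viscoelastic polymer solution, where swirls then stir them, so a core need not look still. How far the dimming extends across media, species, dyes and optics is uncertain. Run the check in any new setup where cells crowd together.

If the droplet stays dilute and uniform, convert all of it. If a core forms, mask it and measure the shell, unless your conversion has passed the check.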